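Truncating Salmonella's surface sugar chains is meant to reveal which sugars a phage needs for infection. Unfortunately, it also strips away the outer coat that hides a protein receptor. A phage able to use that protein still forms plaques, and a sugar essential on normal cells appears unnecessary.

Inhibitors can mislead too. On endothelial cells in serum, annexin A2 is cut by plasmin and by a second protease at nearly the same place. Inhibit plasmin and a similar fragment still appears. Neither a plaque nor a band reveals which of two processes made it.

**Exercise**

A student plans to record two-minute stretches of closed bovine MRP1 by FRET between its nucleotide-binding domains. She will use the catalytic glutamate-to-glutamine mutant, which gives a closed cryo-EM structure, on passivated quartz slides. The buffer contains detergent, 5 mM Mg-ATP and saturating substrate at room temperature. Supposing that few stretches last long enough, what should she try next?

**Solution**

She has disabled one process and is watching an event that another can also produce. Opening is her plaque or band. Hydrolysis matches the sugar or plasmin, and spontaneous reversal of closure matches the protein receptor or second protease. Continued opening might persuade her that hydrolysis is unimportant, or that a sound preparation is faulty. She has no specific inhibitor of reversal to add, so she needs to try a different trap.

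Remaking the mutant will not help. Its closed state is abundant enough to dominate a structure but lasts about 30 seconds, just like wild type's. The benefit depends on the transporter, with mutant TmrAB reaching a 24-minute half-life.

She should add 1 mM orthovanadate to wild type, where it can capture ADP after hydrolysis, and image this beside the mutant and untreated wild type. She must measure occupancy, because some transporters, such as ABCB7 in nanodiscs, stay mostly open with vanadate. She must also time dwells under weak illumination, correcting for bleaching. For half the closures to survive two minutes, their mean lifetime must reach about three minutes.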